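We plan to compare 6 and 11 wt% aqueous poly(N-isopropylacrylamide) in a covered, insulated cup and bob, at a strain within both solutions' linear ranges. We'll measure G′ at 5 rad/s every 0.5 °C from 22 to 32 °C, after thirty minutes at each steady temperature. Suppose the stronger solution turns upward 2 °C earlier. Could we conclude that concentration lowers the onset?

Damage to fragile associations would be most people's worry, but your strain is in the linear range.

You are also locating a transition with a sensor outside the liquid. When temperature keeps climbing, sensor and sample can fall behind by different amounts. Fast cup-and-bob ramps can thus read low, plausibly because the sensor trails, though reports are mixed and anyone ramping should check several rates for a slow plateau. That error needs the temperature to be changing, however, and your half-hour holds let both catch up.

So yes, run it as planned. A reproducible 2 °C difference would show that the onset falls with concentration under your protocol. Describe it as the pre-gel onset, because the first rise in G′ can come before the solution gels or clouds.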